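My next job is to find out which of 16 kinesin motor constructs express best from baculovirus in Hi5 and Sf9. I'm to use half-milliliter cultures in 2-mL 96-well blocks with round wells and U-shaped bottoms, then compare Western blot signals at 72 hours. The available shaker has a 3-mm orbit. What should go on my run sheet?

I'll set 1,200 rpm on day one and keep it there once the virus is in. Both lines grow and express at that speed in these blocks. Any slower, and Hi5 and infected Sf9 may collect at the bottom, so trying to spare them shear could cost me growth and repeatability.

I can't borrow a lower setting just because healthy Sf9 like it, as infection makes them swell and larger cells sink sooner. I'd have to test it on Hi5 and infected Sf9. My run sheet will say, "Shake at 1,200 rpm until harvest."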